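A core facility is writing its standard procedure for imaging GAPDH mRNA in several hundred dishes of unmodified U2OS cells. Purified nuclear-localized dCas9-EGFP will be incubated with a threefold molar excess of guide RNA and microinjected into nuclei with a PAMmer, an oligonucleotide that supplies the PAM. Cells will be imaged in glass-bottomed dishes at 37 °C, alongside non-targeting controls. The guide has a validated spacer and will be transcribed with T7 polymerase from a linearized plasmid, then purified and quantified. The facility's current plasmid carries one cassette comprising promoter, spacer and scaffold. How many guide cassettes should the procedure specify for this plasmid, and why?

The number of cassettes matters only if it changes the amount or quality of guide reaching the nucleus. Here the plasmid serves as a template in a tube and never enters the cells. Extra copies can help when guide expression inside a cell limits complex formation, but in this procedure the dose is set by mixing purified, quantified RNA with protein at a threefold molar excess.

Supply for several hundred dishes is the next consideration. T7 polymerase reuses each template many times, and a small reaction ordinarily yields tens of micrograms. For a guide of about 100 nucleotides, 30 micrograms is roughly a nanomole, enough to load about 300 picomoles of dCas9. Each injection delivers only femtolitres, so consumption is dominated by needle loading. Even that demand is readily met by scaling the reaction.

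Transcript quality also favours the existing design. A single cassette linearized at the end of the scaffold gives one defined run-off product. Tandem cassettes would need a cut or an efficient terminator after every copy to avoid long read-through transcripts, and the repeats would make the plasmid more prone to recombination during propagation.

Signal strength does not alter the reasoning. Identical cassettes all encode the same spacer, which addresses the same site on each GAPDH transcript, so they cannot recruit additional EGFP molecules per message. The spacer is already validated, the PAMmer is supplied separately, and the non-targeting controls address background localization. None of these depends on the copy number in the template.

The procedure should specify one guide cassette, keeping the current plasmid. The guide is made in vitro and added in a measured excess, so additional cassettes would not increase the amount of loaded dCas9 or improve the images. This conclusion can be held with high confidence.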